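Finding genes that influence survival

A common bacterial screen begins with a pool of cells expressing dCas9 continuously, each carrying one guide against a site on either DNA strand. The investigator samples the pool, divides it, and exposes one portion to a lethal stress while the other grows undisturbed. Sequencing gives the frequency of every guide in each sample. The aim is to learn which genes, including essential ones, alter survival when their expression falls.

Analyze template-strand guides separately, as partial loss-of-function alleles. Discarding them loses highly dosage-sensitive genes, especially ribosomal genes, whose strong coding-strand guides disappear before treatment. The milder guides persist and still produce phenotypes. For such genes, average log2(stressed/untreated) across template-strand guides, then plot by functional class against non-targeting controls. Expect the ribosomal class to shift toward tolerance, probably because reduced translation slows metabolism. Direct support is limited to antibiotics in one species, and slow growth alone can cause enrichment, so verify protection with absolute colony counts.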